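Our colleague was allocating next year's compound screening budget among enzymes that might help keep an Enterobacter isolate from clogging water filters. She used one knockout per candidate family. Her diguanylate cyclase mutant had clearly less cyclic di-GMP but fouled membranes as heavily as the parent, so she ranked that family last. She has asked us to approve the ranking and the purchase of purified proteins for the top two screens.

Ranking families by one product-depleting knockout is customary, but it can miss a paralog that controls fouling while making little product. In Acinetobacter baumannii, for instance, polyphosphate levels depend mainly on the kinase PPK1B, yet biofilm depends on PPK1A. Evidence across labs is mixed, so check this isolate directly.

Before buying proteins, find every cyclase by protein similarity. Assay each mutant for fouling, regardless of its cyclic di-GMP level, and combine mutations if none matters alone. Confirm defects by complementation, then rerank and screen against the copy that controls fouling.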